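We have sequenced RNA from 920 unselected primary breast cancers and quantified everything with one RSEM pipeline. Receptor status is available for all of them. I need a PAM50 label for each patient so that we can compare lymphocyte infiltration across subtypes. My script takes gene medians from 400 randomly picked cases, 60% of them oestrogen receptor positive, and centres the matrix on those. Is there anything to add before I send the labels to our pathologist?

Breast cancer subtypes overlap, leaving many tumours almost equally correlated with two centroids. Even a 400-case reference wobbles enough to tip them, so another pick would change about 5% of your labels. A second centring pass should bring that near 1%.

Treat your script's output as a first guess. Group all 920 patients by it, and find each gene's mean uncentred log2 expression in every group. Then add the group means and divide by the number of groups, excluding Normal-like if it is sparse. Do not weight by group size, or the commonest subtype will dominate. Subtract the result from the original log2 matrix and take the highest Spearman correlation again. The baseline now rests on the entire cohort and barely depends on which 400 cases you picked.

Before sending anything, run both passes under about ten seeds and measure agreement between each pair. Tell your pathologist which cases still switch or nearly tie, and explain that this check establishes repeatability without showing that each label is biologically right.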